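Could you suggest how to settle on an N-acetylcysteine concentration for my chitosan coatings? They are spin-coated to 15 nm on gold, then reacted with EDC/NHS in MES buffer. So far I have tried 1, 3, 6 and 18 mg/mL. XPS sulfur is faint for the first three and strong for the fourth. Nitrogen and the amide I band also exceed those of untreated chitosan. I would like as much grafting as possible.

Most people would take the concentration with the strongest sulfur signal, but on gold that can select a ruined coating. Nothing anchors your film covalently, and excess N-acetylcysteine appears to displace it and bond to the substrate. Nitrogen and amide I cannot confirm grafting either, because EDC/NHS increases both without any thiol.

Run a series spanning 0.4–20 mg/mL, using 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. Add a buffer blank, an EDC/NHS blank and a sample with thiol but no coupling agents to gauge adsorption. Acid dissolves chitosan, so confirm a pH near 6.5 after the last addition.

Before looking at sulfur, find out where the film survives. Measure it dry by ellipsometry. A value under the buffer blank shows loss, whereas one under just the EDC/NHS blank may reflect fewer adducts. Then quantify XPS with Au 4f retained. Covered substrates should show well under one percent gold, and gold that climbs as thickness falls indicates detachment.

Now fit high-resolution S 2p scans. Assign 162 eV to gold thiolate, 164 eV to thiol or disulfide, and 168–169 eV to oxidized sulfur or residual MES. Rule out any concentration with film loss or thiolate. Expect thinning and extra gold at lower concentrations than detectable thiolate, so never approve a sample on its sulfur spectrum alone. Do not calculate substitution for rejected films, even with thiolate removed, since what remains need not be grafted.

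For accepted films, multiply total sulfur by the fraction of its area at 164 eV. Choose the smallest concentration beyond which this stops growing. Soak that coating for a week in phosphate-buffered saline at 37 °C, then recheck thickness and thiol.

Around 4 mg/mL is a sensible first guess, although the evidence is thin and displacement is inferred. Sulfur will probably lie near the detection limit, so confirm the plateau with replicate films.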